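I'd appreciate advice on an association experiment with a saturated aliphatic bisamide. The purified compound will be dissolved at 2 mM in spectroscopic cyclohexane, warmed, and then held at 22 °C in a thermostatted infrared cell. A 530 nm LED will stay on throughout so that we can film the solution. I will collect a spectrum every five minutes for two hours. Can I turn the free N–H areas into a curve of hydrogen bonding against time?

Most people would begin by treating the fractional loss of free N–H area as the bonded fraction, and here that is right.

That figure becomes merely an upper limit when illumination also oxidises the solute, as near-UV does with triarylamine trisamides in chloroform. Oxidation then removes free N–H signal and adds red-shifted bands of its own. Neither a saturated aliphatic bisamide nor cyclohexane absorbs at 530 nm, so your LED cannot drive that chemistry, and the thermostat takes care of temperature drift.

First, measure a dilution series at 22 °C until the free N–H area per unit concentration and path length stops increasing. Scale that limiting value to 2 mM and your working cell to obtain A₀.

Next, subtract the solvent spectrum from each time point and integrate the free band with a consistent baseline and limits to obtain A. The bonded N–H and carbonyl bands should grow as it falls.

Finally, calculate α = 1 − A/A₀ for each spectrum taken after the temperature settles. Plot 100α against time and report it as the percentage of N–H groups that are hydrogen bonded.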